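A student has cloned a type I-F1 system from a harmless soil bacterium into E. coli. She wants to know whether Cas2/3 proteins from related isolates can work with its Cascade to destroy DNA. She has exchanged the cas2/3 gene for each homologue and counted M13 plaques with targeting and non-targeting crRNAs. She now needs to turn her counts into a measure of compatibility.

Most people would first divide non-targeting by targeting plaque counts. Consider what produces that ratio.

As a simple model, let binding reduce counts by a factor B, and degradation by a further factor D. Changing the crRNA removes both, so the ratio is B × D. Type I-F1 Cascade alone can suppress M13 so well that B accounts for everything. An incompatible homologue then scores like the native protein. Only a strain with targeting Cascade and no Cas2/3 isolates B, and this must be measured afresh for her system.

Finding D requires a target that binding only partly restrains, such as a multicopy plasmid carrying the PAM and fully matched protospacer. Transform each strain separately with target and non-target plasmids, plate dilutions with inducer and selection for all plasmids, and calculate:

I = non-target colonies per microgram ÷ target colonies per microgram.

Cascade still contributes here, so:

D = I(homologue with Cascade) ÷ I(Cascade alone).

A value near one shows no detectable contribution. Run at least three independent experiments, require native Cas2/3 to exceed the baseline well beyond scatter, and confirm degradation with purified proteins.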